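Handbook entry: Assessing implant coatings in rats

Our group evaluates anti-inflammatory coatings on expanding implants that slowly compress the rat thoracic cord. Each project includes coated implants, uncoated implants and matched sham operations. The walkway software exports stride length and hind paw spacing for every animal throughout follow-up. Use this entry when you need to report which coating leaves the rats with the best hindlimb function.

1. Collect rat-appropriate von Frey and tail flick measurements whenever you record walking. A coating could preserve movement but increase soreness, producing short, wide steps that invert the ranking.
2. Time uninterrupted swims at study end, because buoyancy relieves paw loading.
3. Introduce the rotarod only then, as earlier practice might provide rehabilitation.
4. Order coatings by these two performance tests relative to shams. List gait and sensitivity separately so that discomfort stays visible.
5. Recheck suspected guarding with an analgesic that does not sedate, because this reasoning rests on sparse mouse evidence.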